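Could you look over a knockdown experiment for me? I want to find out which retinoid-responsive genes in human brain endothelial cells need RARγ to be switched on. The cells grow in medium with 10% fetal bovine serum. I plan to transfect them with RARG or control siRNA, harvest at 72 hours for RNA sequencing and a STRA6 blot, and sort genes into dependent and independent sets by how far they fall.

Take retinoids away first, knock down the receptor, and only then add them back, provided a pilot shows that your cells respond. Serum supplies retinol, so your current design removes RARγ after its targets may already be on.

That order matters in mouse accumbens shell and cochlear nucleus vessels. Endothelial RARγ deletion on vitamin A-rich chow leaves much of the Stra6 staining weeks later, yet deletion during depletion almost abolishes its return over a week of refeeding. Whether cultured human cells behave similarly needs testing.

1. Move untransfected cells into charcoal-stripped serum, with no retinoid supplements. Follow STRA6 and other candidates over several days, checking cell health.
2. Add retinol or vehicle to that same medium, since stripping removes other compounds too. Find a dose and interval that restore expression. Continue only with targets that both fall and recover.
3. Deplete fresh cultures, transfect each siRNA, and confirm that RARγ protein is down before adding any ligand.
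4. Split each siRNA group between retinol and vehicle. Harvest all four groups at the pilot's recovery time, and repeat with independent cultures.
5. For each gene, calculate retinol minus vehicle expression, then compare that response between siRNAs. This interaction is your main test.
6. If a response survives, check whether the responding cells still contain RARγ, and improve the knockdown if they do. Otherwise, report the surviving response without crediting another receptor.

Describe the hits as needing RARγ for induction within your chosen interval, because this design does not test what sustains established expression. Run the withdrawal and add-back pilot now, and book the sequencing once it works.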